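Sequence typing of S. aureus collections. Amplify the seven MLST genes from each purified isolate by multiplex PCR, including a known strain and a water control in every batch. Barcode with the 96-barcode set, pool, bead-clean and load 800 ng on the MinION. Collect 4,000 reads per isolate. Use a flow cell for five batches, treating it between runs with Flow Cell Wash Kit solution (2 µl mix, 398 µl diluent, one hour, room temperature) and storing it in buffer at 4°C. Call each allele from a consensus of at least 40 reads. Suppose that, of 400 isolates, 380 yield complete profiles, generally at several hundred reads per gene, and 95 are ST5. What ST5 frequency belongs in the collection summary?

Let's first ask whether those 95 calls could be inherited from earlier runs. We reuse barcodes, so DNA surviving the wash can be assigned to a new isolate. To change a consensus, though, old reads would have to rival the new ones. A nuclease wash typically leaves roughly a fraction of a percent. Even if we allow 1%, we get a few stray reads among several hundred. A failed amplicon is the vulnerable case, but a few leftovers won't reach our 40-read minimum. Carryover is therefore very unlikely to change the count.

Next we choose the denominator. The 20 incomplete isolates have unknown types, so dividing by 400 would treat them all as non-ST5. Could selective failure matter much? If none were ST5, we would have 95/400, or 23.8%, and if all were, 115/400, or 28.8%. Those are the extremes, and nothing here suggests either.

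We report ST5 as 25.0% of fully typed isolates (95/380), noting that 20 of the 400 gave incomplete profiles.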